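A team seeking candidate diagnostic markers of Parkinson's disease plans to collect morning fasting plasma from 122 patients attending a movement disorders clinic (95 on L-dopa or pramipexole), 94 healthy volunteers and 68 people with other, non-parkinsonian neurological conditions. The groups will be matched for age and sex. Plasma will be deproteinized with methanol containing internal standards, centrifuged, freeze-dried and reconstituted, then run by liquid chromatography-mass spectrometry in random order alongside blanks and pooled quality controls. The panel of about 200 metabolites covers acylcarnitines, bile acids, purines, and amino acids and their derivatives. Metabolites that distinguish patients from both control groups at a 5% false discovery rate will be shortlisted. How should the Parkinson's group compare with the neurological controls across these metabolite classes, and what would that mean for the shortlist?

The Parkinson's group should differ from the neurological controls most clearly in amino acid derivatives, but the strongest differences will probably reflect treatment. The shortlist therefore cannot be read as a list of diagnostic markers. Acylcarnitines, bile acids and purines may show smaller differences, whose size and cause are harder to predict.

The neurological controls help remove general effects of illness, but they could only cancel drug effects if they took the same drugs. Here 95 of 122 patients, or 78%, take L-dopa or pramipexole, while few if any controls will. Overnight fasting does not solve this. L-dopa clears within hours, but its metabolite 3-O-methyldopa has a half-life of roughly 15 hours and accumulates far above normal levels. Homovanillic acid can also rise, and the decarboxylase inhibitor given with L-dopa disturbs other aromatic amino acid pathways. Such compounds, if on the panel, could readily pass a 5% false discovery rate against both control groups because the differences are real. Matching, random run order and quality controls will not remove them.

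The team should compare the 27 patients on neither drug with both control groups, after confirming that they take no other antiparkinsonian medication, and test each candidate against dose in the treated patients. Known drug metabolites should be excluded. Candidates with a similar direction and size of effect in untreated patients deserve shortlisting, followed by validation in a larger group sampled before treatment begins.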